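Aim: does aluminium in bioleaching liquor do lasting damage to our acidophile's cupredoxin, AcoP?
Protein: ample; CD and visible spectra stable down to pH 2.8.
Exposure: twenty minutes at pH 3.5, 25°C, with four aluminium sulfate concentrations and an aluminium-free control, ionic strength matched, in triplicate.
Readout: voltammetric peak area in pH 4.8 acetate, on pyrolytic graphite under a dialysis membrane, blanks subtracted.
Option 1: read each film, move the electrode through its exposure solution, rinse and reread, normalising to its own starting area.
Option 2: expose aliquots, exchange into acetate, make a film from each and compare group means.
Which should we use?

The CD and visible spectra show that dissolved AcoP tolerates pH 2.8, so pH 3.5 alone should be safe for an aliquot. They do not establish the same for AcoP adsorbed on graphite. Adsorption can alter a protein's stability and which surfaces it exposes, while its electrical contact depends on orientation and on the charges of both protein and electrode. Acid and strongly charged aluminium species could change that contact without harming the copper site.

Option 1 is attractive because films vary in electroactive coverage, and reading each against itself removes that variation. However, peak area counts only the molecules exchanging electrons with the electrode. A fall after exposure could mean damage, desorption, reorientation or aluminium bound to graphite surface oxides. The dialysis membrane keeps protein nearby without guaranteeing contact, and it also slows rinsing, so residual aluminium could hydrolyse on returning to pH 4.8. The aluminium-free control captures losses from acid and handling, and matched ionic strength covers general screening, but neither accounts for a specific effect of aluminium on the interface. Even a clean dose response would be ambiguous.

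Option 2 exposes the form of the protein known to tolerate the acidity and removes free aluminium before it meets the electrode, which suits a question about lasting damage. Ample protein makes the extra consumption unimportant, and the control undergoes the same buffer exchange. Its weakness is scatter between films, which could hide a modest loss in triplicate measurements. The copper site's visible absorption offers an inexpensive reading that does not depend on making a film.

Use Option 2, and take a UV-visible spectrum of each exchanged aliquot so that you can load equal protein and compare copper-site absorbance per protein. If absorbance and peak area fall together, report lasting damage. If only peak area falls beyond the film scatter, report impaired electrode response without claiming destruction of the site. If only absorbance changes, report an altered site that the films did not resolve.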